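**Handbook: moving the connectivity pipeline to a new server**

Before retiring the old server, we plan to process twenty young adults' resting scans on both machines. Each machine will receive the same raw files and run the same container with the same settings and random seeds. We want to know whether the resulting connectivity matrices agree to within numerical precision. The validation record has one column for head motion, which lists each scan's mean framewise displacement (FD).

Mean FD is sufficient for this record.

More is needed when connectivity is related to a trait or compared between groups of people. In young adults with long multiband scans, magnitude represents only about half the variance in FD features, with further dimensions for spikiness, frequency content and autocorrelation. For those analyses, we examine about five principal components of the features and see whether the result survives their addition.

Here, both servers receive the same files. Every jolt and drift is present on both sides, so a difference in participants' movement cannot explain a mismatch.

1. **Verify the inputs with checksums.** The reasoning above depends on the files being identical, and copying can corrupt them.
2. **Record the container version, settings and seeds.** This lets any discrepancy be traced to the computing environment.
3. **Write down the tolerance in advance.** Different processors can round differently, and the pass mark should not be chosen after seeing the output.
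4. **Process every scan on both machines.** Include some restless participants so that the motion correction and censoring code is exercised.
5. **Subtract each pair of matrices and record the largest absolute difference.** A correlation alone is inadequate because it can be perfect despite a constant offset or scaling error.
6. **Enter mean FD for each scan.** It tells readers how much movement the test data contain. Further motion covariates would contribute nothing to a comparison of a scan with itself.
7. **Trace any failure to the first intermediate file that differs.** That identifies the processing stage to repair, after which the comparison should be repeated.

When all twenty pairs fall within tolerance, sign the record with mean FD as its only motion summary and switch to the new server.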